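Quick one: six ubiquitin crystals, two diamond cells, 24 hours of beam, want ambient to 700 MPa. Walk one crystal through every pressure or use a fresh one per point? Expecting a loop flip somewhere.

Walk one crystal through, then confirm with fresh ones. A loop flip is much easier to see in difference maps without crystal-to-crystal variation, and reloading eats beam time.

- Collect the first series at ambient pressure inside the cell, then every 100 MPa to 700. Wait about ten minutes per step and read the pressure before and after each dataset.
- Aim for roughly 200 kGy in total at room temperature, or about 20 kGy per dataset. Attenuate, and translate if the crystal is large enough.
- Finish with a return to ambient. A flip that reverses is good evidence against radiation damage.
- Load crystal two in the other cell meanwhile, ideally in a different orientation, and use it to bracket the change in 25 to 50 MPa steps.
- Take crystals three and four unexposed to just below and above the transition for your best structures. Keep two as spares.

Allow about two hours for setup, seven for the survey, five for bracketing and six for confirmation, leaving four for mishaps. Calculate difference maps between neighbouring pressures as you go, since the flip may appear as shifting occupancies.

If the first crystal fades with dose within two or three datasets, split the range among the rest, with one overlapping pressure between crystals. If diffraction instead vanishes at one pressure, even in unexposed regions, promptly park a fresh crystal at about two-thirds of that pressure for 12 hours before going higher, and keep working with the other cell. The wait may help the lattice survive the transition, though that is uncertain for ubiquitin. Stay at room temperature, because water can freeze near 700 MPa in a chilled cell.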